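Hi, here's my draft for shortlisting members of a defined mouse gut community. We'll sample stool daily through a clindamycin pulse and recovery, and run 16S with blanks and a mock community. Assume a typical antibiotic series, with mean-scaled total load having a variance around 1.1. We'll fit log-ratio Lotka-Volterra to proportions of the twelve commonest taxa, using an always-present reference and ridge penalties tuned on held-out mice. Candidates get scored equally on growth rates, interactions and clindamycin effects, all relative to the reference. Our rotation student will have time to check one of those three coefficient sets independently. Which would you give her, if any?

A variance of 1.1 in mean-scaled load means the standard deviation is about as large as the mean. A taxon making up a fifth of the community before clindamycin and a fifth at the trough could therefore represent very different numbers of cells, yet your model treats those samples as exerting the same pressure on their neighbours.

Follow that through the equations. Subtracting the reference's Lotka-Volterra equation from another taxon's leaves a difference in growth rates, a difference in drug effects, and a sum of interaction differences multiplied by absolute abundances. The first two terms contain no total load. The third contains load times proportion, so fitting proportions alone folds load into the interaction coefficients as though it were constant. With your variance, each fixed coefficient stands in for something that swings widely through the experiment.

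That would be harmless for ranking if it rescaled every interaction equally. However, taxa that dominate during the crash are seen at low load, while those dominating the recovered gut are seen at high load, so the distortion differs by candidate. That locates the faulty approximation, but your student needs to know which fitted numbers it harms most, and a joint regression can pass error among all three sets. I could not get that from your plan by argument. It is an empirical matter that, under antibiotic load swings of this size, the growth rates can be the ones that fail. They can stop tracking their absolute-abundance counterparts altogether while interactions remain fairly consistent and drug effects agree closely. The intercept may be taking up the neglected load, but that is only a suggestion, and the evidence is sparse enough that you should check it in your own mice. It does mean that reassuring interactions would not clear the rest of the score.

Give her the growth rates. Have her measure total 16S copies per gram by qPCR on weighed pellets from the same samples, refit absolute abundances with ridge, and subtract the reference's growth rate from each candidate's. If those values rank the candidates differently from yours, leave the growth rates fitted from proportions out of the shortlisting.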